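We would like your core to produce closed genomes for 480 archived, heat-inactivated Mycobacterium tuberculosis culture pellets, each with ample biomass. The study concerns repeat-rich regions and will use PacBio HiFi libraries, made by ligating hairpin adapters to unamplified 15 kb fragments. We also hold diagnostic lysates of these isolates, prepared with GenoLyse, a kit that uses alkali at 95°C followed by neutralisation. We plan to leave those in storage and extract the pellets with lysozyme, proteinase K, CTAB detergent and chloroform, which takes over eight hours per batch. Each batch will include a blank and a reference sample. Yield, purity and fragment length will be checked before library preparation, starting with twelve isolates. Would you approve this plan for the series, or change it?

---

The tempting shortcut is the lysates, since they already exist and the alternative takes a working day per batch. But alkali at 95°C separates DNA strands as well as opening cells, and neutralisation will not accurately reanneal a whole genome. Hairpin adapters need duplex ends, and there is no amplification step to rebuild them. Those lysates could work well in PCR and still give almost no library, so leaving them in storage is right.

The pellets were heated too, which makes me ask whether they share the problem. I am not told the temperature. However, I know that this genome is about 65% GC, and at near-neutral pH with cellular salts it should resist melting far better than in alkali. Harsh inactivation or long storage could still have broken or nicked it. That is a real risk, but the pellets are the better source regardless, and the first twelve isolates should expose serious damage through yield and fragment length before much material is spent.

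Next I consider what the extraction itself does. Lysozyme and proteinase K open the cells without the shearing of bead beating. They may do so inefficiently through a waxy wall, but biomass is ample. CTAB is cationic and can precipitate DNA along with polysaccharide at low salt, although the standard method uses high salt to prevent exactly that. Chloroform removes wall lipids and the detergent complexes. Carryover could inhibit library enzymes, but the usual precipitation, washes and bead cleanups deal with it, and purity is being checked.

Could the reference sample contaminate its neighbours? With abundant DNA in each tube and no amplification, a trace would be swamped, and the blank watches for gross transfer. Could the repeats defeat the read length? The insertion elements and individual PE and PPE genes fit comfortably within 15 kb. An occasional large duplication may stay unresolved, but a different extraction would not cure that.

I am fairly confident that the eight hours buy what this library needs. I would approve the plan unchanged, starting with the twelve isolates as proposed.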